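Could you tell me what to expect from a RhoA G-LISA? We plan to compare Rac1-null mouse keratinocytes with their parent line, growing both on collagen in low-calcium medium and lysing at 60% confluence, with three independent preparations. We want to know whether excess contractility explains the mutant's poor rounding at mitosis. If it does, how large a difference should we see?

Possibly very little, even if you are right. You would be taking one reading from cells in many states to explain something that happens in just one. Whatever stays unchanged, or changes the other way, drags such a reading toward no effect. Mycologists meet this when recovering fungal pellets grow rounder but more ragged, and a score that combines both traits stays flat.

In your dishes, only a minority of cells will be approaching division. If 15% double their RhoA activity and the rest are normal, the lysate rises just 1.15-fold, and you might abandon a correct hypothesis.

In Rac1-null kidney collecting duct cells, excess RhoA activity appears in G2 while asynchronous cultures look normal. For keratinocytes that is only a suspicion, so test it by assaying synchronized fractions beside your ordinary cultures. Use a double 2 mM thymidine block for G1/S, and start with 9 µM RO-3306 for 16–20 hours for G2. Pilot both blocks for comparable DNA profiles and good survival in the two lines. Then lyse on ice at the end of the block, equalize protein, and compare genotypes within each condition.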